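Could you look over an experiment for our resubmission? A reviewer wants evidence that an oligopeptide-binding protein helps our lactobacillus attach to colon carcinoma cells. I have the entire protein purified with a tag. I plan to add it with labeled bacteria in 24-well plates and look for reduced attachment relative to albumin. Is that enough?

First test whether it binds your bacteria and your cells separately. One Lactobacillus plantarum protein of this family bridges the two, increasing attachment some ten- to thirtyfold at 10 µg/ml. Removing its N-terminal region abolishes the increase, giving partial inhibition or, on an occasional line, none.

Keep your entire protein if it neither binds bacteria nor lifts attachment above albumin. Otherwise, prepare the substrate-binding domain and verify that it binds only host cells. Run it alongside the entire protein and albumin, each at 10 µg/ml, and send the reviewer that comparison.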